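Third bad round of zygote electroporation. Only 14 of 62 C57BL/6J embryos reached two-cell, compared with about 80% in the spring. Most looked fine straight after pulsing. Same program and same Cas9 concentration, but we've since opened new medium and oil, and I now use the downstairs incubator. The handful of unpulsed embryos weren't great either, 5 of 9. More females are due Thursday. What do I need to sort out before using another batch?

Sort out the culture conditions first. Unpulsed fertilized eggs should cleave at around 90%, so 5 of 9 points that way, although the numbers are small.

1. Check the downstairs incubator with independent meters for 37°C and 5 to 6% CO2, and fill the water pan. Use the old one if possible, and carry embryos in warm M2.

2. Replace the oil with a proven or fresh embryo-tested lot, since peroxides can make it toxic without visible change.

3. Use fresh KSOM from another lot, equilibrated overnight under oil, and confirm a pH of about 7.2 to 7.4.

4. Select zygotes with two pronuclei, because poor fertilization also looks like arrest. Keep hyaluronidase and Opti-MEM exposure brief, and wash well.

Before Thursday, try to borrow spare or frozen zygotes. Culture 10 to 15 per condition overnight in a trusted setup, swapping in your incubator, oil and medium one at a time. Continue to blastocyst if time allows, as this reveals milder toxicity.

If you can't test, borrow a working lab's medium, oil and incubator space, and leave 15 to 20 embryos unpulsed. If only the pulsed group fails, check electrode impedance and remake the buffer and RNP. If nothing trusted is available and the females haven't had PMSG, hold them a week.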